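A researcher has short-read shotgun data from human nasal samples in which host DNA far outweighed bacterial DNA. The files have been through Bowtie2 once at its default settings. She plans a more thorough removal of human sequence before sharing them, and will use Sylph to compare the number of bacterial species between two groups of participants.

**Question 1. What could the extra cleaning do to her answer, and would routine checks reveal it?**

If she uses `--very-sensitive-local` with unpaired mates, she should be prepared for richness to shrink by around two-thirds despite the earlier pass. Routine checks can miss this. Simulated viral reads say little about bacteria near the detection limit, and Bray-Curtis dissimilarity hardly responds when rare species go. The evidence is narrow and does not separate the preset from unpairing. Stool, long reads and other profilers may behave differently.

**Question 2. How should she measure the effect?**

The essential step is to vary the filter on her real samples. Holding the inputs under controlled access, she makes a default end-to-end version and an unpaired `--very-sensitive-local` version, both against T2T-CHM13. She drops a pair whenever either mate is removed and profiles both versions alike. For each sample she calculates:

Fractional richness loss = 1 − (sensitive count / default count).

She also compares Shannon diversity and evenness, then identifies repeatedly depleted species with a mixed model in which filter is fixed and sample is random.

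**Question 3. Which version should she believe, report and share?**

Neither is known to be true, since short local matches can remove bacterial reads while leftover human reads may create false species. As a rough guide, lower estimated average nucleotide identity in surviving species suggests bacterial loss, and higher identity suggests reduced human interference. She should inspect several, given tentative evidence that low-GC genomes are more vulnerable. For important missing species, she aligns discarded reads to both genomes. Full-length matches throughout the bacterial genome favour real loss, while superior human matches favour an artefact.

She reports both counts and tests her conclusion under each, comparing only identically filtered samples and reprocessing public data if needed. She shares the sensitive T2T-CHM13 version, as default GRCh38 filtering can leave sex detectable. An empty repeat search with the same settings and reference cannot demonstrate anonymity.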